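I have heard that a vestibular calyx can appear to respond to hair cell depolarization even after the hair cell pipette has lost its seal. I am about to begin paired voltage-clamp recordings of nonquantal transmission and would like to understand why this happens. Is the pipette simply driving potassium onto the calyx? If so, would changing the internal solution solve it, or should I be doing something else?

The effect is real, but its mechanism is unsettled. In the crista of young mice, near room temperature and with K+-based pipettes, at least some pairs give inward calyx currents after presynaptic seal loss. They are graded and time-locked, with fast and slow components, much like those of intact pairs.

They probably arise because an effectively open pipette passes tens of nanoamperes. That current might eject K+ onto the calyx, but a shift in the voltage outside the calyx explains things at least as well. Such a shift would occur with any cation, so you cannot count on a change of solution.

Examine the presynaptic electrode before you interpret the calyx:

1. Before and after every protocol, turn off leak subtraction and whole-cell cancellation, which would conceal what you need to see.
2. Give ±10 mV steps around −100 mV to assess the seal and membrane capacity transients.
3. View the raw current–voltage relation from −130 to 0 mV in 10 mV increments, because voltage-gated currents need larger steps.
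4. Accept the recording if the seal is above 100 MΩ and both transients and nonlinear voltage-gated currents are present. With 4-AP inside, alone or with TEA, most of those currents disappear despite a good seal, so use the other two criteria.
5. Exclude everything else. Outright failure gives roughly 10 MΩ, about −10 nA at −100 mV, no transients and a straight line through the origin.

With both electrodes held at −100 mV, symmetric jumps in calyx current at step onset and offset are an extra warning. Intact responses build gradually and drop abruptly at offset.

This screen is practical, though it has not been shown to outperform others. Apply it with every solution and preparation, including when a seal has only partly deteriorated, and report transmission solely from sweeps that pass.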